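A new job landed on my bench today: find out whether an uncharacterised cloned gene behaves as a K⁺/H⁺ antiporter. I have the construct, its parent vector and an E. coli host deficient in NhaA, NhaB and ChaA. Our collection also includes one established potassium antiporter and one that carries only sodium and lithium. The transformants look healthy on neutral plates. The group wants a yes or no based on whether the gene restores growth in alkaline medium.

Leaving KCl out of the pH 8.0 medium matters most. With the usual 87 mM, my negatives would grow too, and pushing to pH 8.5 to stop them might cost me a true positive.

For each litre I'll use 10 g tryptone, 5 g yeast extract and 23.8 g HEPES free acid, brought to pH with Tris base. No NaCl, KOH or NaOH goes in either. I'll preculture all four strains without added KCl at pH 7.0 to OD600 1.0, dilute them a hundredfold, and read after 24 hours at 37 °C. Next morning could be too soon.

I'll trust the run only if everything grows at pH 7.0 and, among the controls, only the potassium antiporter grows at 8.0. The conditions rest on little evidence and broth batches vary, so failing that, I'll try small steps from pH 7.5 to 8.5 and take the mildest that separates them.

A negative gets another try with 87 mM KCl, in case affinity is low. A positive goes on to acridine orange dequenching in everted vesicles with sodium-free KCl.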